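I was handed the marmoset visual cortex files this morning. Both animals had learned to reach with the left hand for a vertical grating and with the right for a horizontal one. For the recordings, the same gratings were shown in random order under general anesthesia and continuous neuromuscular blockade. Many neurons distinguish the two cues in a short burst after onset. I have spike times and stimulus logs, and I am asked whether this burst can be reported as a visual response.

Activity after a cue can reflect movement when an awake animal, waiting to act, twitches differently for different instructions. Such twitches can slip under a video threshold. If these marmosets had been performing the task, I would first try to predict the cue from each animal's residual motion on accepted trials.

But they were anesthetized and paralyzed during recording. The blockade rules out twitches and the feedback they would produce, and under anesthesia neither animal was waiting to make a reach. There is no hand motion to decode, so the ordinary sensory analysis is right.

I will align spikes to grating onset, count them in one fixed response window, and subtract the prestimulus rate. For each neuron, I will compare the two gratings with a permutation test, correcting for the number of neurons tested. Then I will summarize latency and selectivity for each marmoset.

I can report reliable differences as visual selectivity under anesthesia. The methods section will give the drug regimen, since anesthesia can affect response size and timing.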